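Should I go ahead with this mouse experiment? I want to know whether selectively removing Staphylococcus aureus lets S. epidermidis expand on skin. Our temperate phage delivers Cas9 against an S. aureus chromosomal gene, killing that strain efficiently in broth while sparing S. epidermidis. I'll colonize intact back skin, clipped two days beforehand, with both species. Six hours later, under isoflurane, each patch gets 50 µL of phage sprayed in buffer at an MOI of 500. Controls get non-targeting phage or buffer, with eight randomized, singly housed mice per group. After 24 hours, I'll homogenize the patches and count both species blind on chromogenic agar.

Colonies on chromogenic agar will tell me how many viable cells of each species were recovered from a patch after 24 hours. To read those counts as the response of S. epidermidis to losing a competitor, I need the phage to reach S. aureus, inject its DNA and have Cas9 expressed, killing enough cells to free space or nutrients.

Much of the comparison is sound. Non-targeting phage accounts for effects of the particles themselves, single housing limits exchange between mice, and randomization and blind counting limit bias. Two days allows minor clipping irritation to settle, and the broth result argues against direct harm to S. epidermidis.

But the removal itself has been shown only in broth, where phage diffuse freely and bacteria are making protein rapidly. Intact mouse skin is dry, and 50 µL of sprayed buffer will probably evaporate soon after application. Bacteria that have spent six hours there may be dehydrated and metabolically slow. This phage depends on its target to transcribe and translate the killing machinery, so even successful injection might achieve little. An MOI of 500 supplies plenty of particles, but no lasting water for diffusion or gene expression. The real risk is that S. aureus is never depleted, leaving twenty-four mice uninformative about competition. Surviving phage could even kill it once the tissue is homogenized in liquid, making it look as though removal had occurred on the animal.

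I would hold the full experiment and first run a small skin pilot comparing targeting and non-targeting phage, each in buffer and in a moisture-retaining hydrogel, with S. aureus depletion as the outcome. Process the patches cold and wash away free phage before plating to limit killing after harvest. If the spray gives substantial depletion, say tenfold or more, proceed with it. If only the hydrogel does, use that vehicle in every group, since moisture itself may change S. epidermidis growth. If neither works, solve delivery before committing the remaining mice.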